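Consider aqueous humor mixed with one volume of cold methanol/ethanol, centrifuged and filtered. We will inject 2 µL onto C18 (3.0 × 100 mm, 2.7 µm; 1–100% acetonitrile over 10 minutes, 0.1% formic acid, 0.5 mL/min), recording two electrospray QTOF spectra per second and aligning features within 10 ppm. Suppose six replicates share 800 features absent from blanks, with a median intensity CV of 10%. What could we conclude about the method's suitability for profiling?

My first question is whether a ten-minute gradient crowds metabolites together enough to suppress their ionisation. Some suppression is inevitable, but each injection contains only about 1 µL of aqueous humor, a fluid with far less protein and lipid than plasma. Its main burden is salt, which will elute near the void along with very polar compounds such as lactate and ascorbate. A slower gradient would do little for that region. To undermine the method, suppression would have to erase much of the signal or make it erratic, and 800 shared features at a median CV of 10% argue against that. Steady suppression could still hide weak compounds, but it wouldn't invalidate the repeatability of those detected.

Next I wonder about injecting a 50% organic extract into 1% acetonitrile. I estimate the column's liquid volume at roughly 400 µL, so 2 µL is about half a percent of it. Any distortion should be small and confined to the earliest peaks.

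I also check whether two spectra per second is enough. Peaks roughly five to eight seconds wide at the base would get ten to sixteen points, which is adequate for integration. Serious undersampling would have shown up as poor precision.

I would conclude that the method is suitable for rapid, untargeted comparative profiling of aqueous humor, with useful coverage and a median precision comfortably within the usual 20–30% limits. That covers the whole preparation if the six replicates were extracted separately, and only the instrumental step if they were repeat injections. The 800 features will represent fewer metabolites, because adducts, isotopes and fragments can count separately, and they don't establish identities or absolute concentrations. I would go ahead with this gradient, filter features by their individual CVs, and interpret those at the solvent front most cautiously.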